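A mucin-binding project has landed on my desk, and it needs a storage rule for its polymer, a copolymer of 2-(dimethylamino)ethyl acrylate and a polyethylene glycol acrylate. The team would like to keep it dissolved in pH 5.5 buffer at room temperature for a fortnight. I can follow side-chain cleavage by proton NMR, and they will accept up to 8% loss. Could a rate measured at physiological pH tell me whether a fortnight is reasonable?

I shouldn't count on tenfold protection per pH unit. The hydroxyethyl acrylate copolymer gains only about tenfold over the whole drop from 7.4 to 5, and it hydrolyzes fastest when fresh. I'll assume ours behaves similarly and follow its released fraction x at pH 5.5, sampling closely at first. The initial slope of −ln(1 − x) against time is k1, making my limit −ln(0.92)/k1. If a sample held that long loses under 6%, leaving two points for NMR error, that becomes our rule. Otherwise I'll shorten it.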